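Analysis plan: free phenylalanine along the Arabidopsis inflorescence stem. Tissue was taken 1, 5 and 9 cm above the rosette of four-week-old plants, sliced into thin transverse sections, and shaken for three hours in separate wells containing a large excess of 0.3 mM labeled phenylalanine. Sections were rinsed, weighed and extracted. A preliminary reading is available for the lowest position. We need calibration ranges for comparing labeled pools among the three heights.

We will use one broad calibration series for all heights, centered on the preliminary reading. Upper-stem standards need to be roughly twentyfold lower when label enters through the bottom of a cut stem, because the lignifying base appears to consume it on the way up. Here the tissue was sliced before feeding, so every height met the same solution directly, with no basal tissue upstream. We will confirm that one extract per height falls within range, quantify labeled and unlabeled phenylalanine per gram, and interpret differences as local uptake and metabolism.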